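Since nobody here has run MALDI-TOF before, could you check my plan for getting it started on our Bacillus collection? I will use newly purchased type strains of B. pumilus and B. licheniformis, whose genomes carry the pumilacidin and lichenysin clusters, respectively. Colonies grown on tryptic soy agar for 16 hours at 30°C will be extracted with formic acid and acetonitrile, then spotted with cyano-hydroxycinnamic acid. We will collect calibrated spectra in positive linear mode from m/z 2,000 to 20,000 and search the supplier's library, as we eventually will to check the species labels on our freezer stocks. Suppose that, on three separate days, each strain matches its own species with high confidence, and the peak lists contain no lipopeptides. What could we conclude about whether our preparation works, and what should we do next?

The result that might look worrying is the absence of lipopeptides, so the first thing to consider is whether you could have seen them. Pumilacidins and lichenysins give mainly singly charged ions at roughly m/z 1,000 to 1,150, below your lower limit of 2,000. They would be missing from your peak lists even if they were abundant. Carrying a cluster also does not guarantee production on this agar at 16 hours. Your window mainly captures ribosomal and other small, abundant proteins, which are what the library uses for identification.

Could the matches nevertheless mislead you? Sporulation can change Bacillus spectra considerably, because acid extracts small spore proteins well. However, 16-hour colonies on rich agar should be mostly vegetative, and confident, correct matches argue against meaningful interference. Extracted surfactants or agar components could suppress protein ions, and tough cell walls could resist extraction, but either problem would show up as weak spectra or poor scores. The formic acid, acetonitrile and matrix are evidently yielding proteins in a form that the library recognizes.

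Mislabelled starting material is very unlikely with newly purchased type strains, particularly when each returns its expected name. Calibration and agreement across three days make a lucky result equally implausible. Very close relatives, such as B. pumilus and B. safensis, can be difficult to separate, but that concerns the resolution of the method and library and does not indicate faulty preparation.

You could therefore conclude, with high confidence, that your preparation works reproducibly for protein-based identification of these two species. The spectra would say nothing either way about lipopeptide production, and you do not need that information to check labels.

Keep the protocol as it is and move on to the freezer stocks, growing and extracting them in the same way. I expect most stocks whose species are well represented in the library to identify readily.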